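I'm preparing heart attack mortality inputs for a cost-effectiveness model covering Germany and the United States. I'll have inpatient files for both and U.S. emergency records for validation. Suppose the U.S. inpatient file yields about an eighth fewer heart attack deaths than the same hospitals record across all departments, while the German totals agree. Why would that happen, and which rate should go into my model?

Most people would recheck the diagnosis codes first, but that won't recover these patients. U.S. inpatient files omit emergency department deaths before admission, whereas Germany counts them. Billing rules are a likely reason, although admission workflow could also be responsible. You can correct it without knowing which.

Count unadmitted emergency deaths with infarction listed first, E, and replace U.S. deaths over cases, D/N, with (D + E)/(N + E). This may overcorrect by including some out-of-hospital arrests. Avoid same-day exclusion here, because it understates the absolute risk your model needs. Enter the corrected rate, and report the uncorrected run alongside.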